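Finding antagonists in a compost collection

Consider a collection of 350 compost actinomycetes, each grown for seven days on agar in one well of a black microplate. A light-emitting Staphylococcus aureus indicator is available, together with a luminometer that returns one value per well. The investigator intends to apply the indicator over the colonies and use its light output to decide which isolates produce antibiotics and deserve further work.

A quick screen that uses an agar overlay and selects the dimmer wells can both discard real producers and retain mere competitors. In agar, indicator cells may survive as a luminous ring at the wall, apparently beyond the reach of poorly diffusing compounds. Uninhibited light is at least about a thousand times background, so even 1% remaining can conceal a producer.

The indicator should therefore be applied in liquid. Dilute an exponential culture to 5 × 10^7 CFU/mL, then 1:100 into nutrient broth, and dispense 100 µL per well. Broth may give about tenfold less light, but accuracy on known strains matters more than brightness. Keep the plates humid at 30°C and read after 24 hours, then after 48 for slower producers.

Because nonproducers alter the light unpredictably, a hit must fall to background, as defined by indicator-free wells:

Signal ≤ blank mean + 4 × blank standard deviation.

Verify this rule with known nonproducers and a producer of a hydrophobic antibiotic. The result is a yes-or-no shortlist that misses weak producers and requires independent confirmation.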